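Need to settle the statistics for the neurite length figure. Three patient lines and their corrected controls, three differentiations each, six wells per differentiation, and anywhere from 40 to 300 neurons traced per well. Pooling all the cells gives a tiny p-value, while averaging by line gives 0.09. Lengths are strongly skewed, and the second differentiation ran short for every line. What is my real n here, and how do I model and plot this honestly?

Your n for a claim about the mutation is three patient/control pairs. Differentiations, wells and neurons make each pair's estimate more precise, but pooling them as independent observations makes the tiny p-value invalid. Check that the 0.09 came from a paired test, since an unpaired one discards your isogenic design.

I would analyze it this way:

1. Log-transform each neuron's length, which reduces the skew and turns differences into ratios. If some neurons have no neurites, report that fraction separately.
2. Average the logs within each well, then average the wells within each line and differentiation, so heavily traced wells don't dominate.
3. Subtract corrected from patient within each differentiation. Provided they ran side by side, this cancels the shared shortening in the second run, which should stay in unless it failed a preset quality criterion.
4. Average the three differences for each pair and test those three values against zero with a t-test on two degrees of freedom. Back-transform the mean and 95% confidence interval to report a length ratio.

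A mixed model is useful if wells are missing or you want to see where the variation lies. Using the well means in lmerTest, fit mean_log_length ~ genotype + batch + (1|pair) + (1|line) + (1|line:batch), with Kenward-Roger degrees of freedom. If genotype gets far more than two degrees of freedom or the fit is singular, rely on the paired analysis.

For the figure, give each pair a panel with a log axis, showing wells as faint dots and differentiation means as larger symbols, colored by run and joined between patient and control. Add a panel with the three ratios and overall interval, and list the counts at every level in the legend.

If p stays near 0.09, report it with the effect size and how consistently the pairs agree. Three pairs can easily leave a real effect uncertain, and a fourth donor would help far more than further tracing.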